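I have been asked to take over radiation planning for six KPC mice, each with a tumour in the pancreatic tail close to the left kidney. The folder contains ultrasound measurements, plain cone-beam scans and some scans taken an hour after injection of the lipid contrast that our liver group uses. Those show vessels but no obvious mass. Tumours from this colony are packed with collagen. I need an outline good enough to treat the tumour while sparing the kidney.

I could write off that agent, Fenestra LC, as unable to penetrate the stroma. But a one-hour image only tells me about early delivery. It can build up in these tumours over a day, until some patches rival liver, and still be visible six days later. The thing to change is my timing.

I will give the supplier's intravenous dose and image 24 hours afterwards at 60 kV and 0.8 mA with 1440 projections. Liver and spleen will be my bright references, and kidney my dim one. I will pick out the mottled mass by its shape and location and draw around all of it. Some tumour may be no brighter than kidney, so an intensity cutoff would shrink my target.

Support for this is thin, with no established detection rate. I will therefore compare my first outlines with ultrasound and scan an excised tumour beside those three organs. To check targeting, I will stain for γH2A.X an hour after 4 Gy, expecting positive tumour, negative spared kidney and quite possibly positive duodenum.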